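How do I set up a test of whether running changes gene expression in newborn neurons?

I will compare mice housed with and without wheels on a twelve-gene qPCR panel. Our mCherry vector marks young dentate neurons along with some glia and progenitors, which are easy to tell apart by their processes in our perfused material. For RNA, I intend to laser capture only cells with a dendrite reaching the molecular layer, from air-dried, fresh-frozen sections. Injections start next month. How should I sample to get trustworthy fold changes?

Replace the free mCherry with a direct multipass membrane fusion, such as eNpHR3.0-YFP, before injecting anything. Your fold changes depend on picking the same cell type in both groups, and soluble mCherry fades within seconds to minutes as unfixed sections dry. Fixation hides this loss. The fusion keeps dendrites and somata visible through dehydration, provided no 2A or IRES separates its parts.

Soluble tdTomato or EGFP can retain somata if embedded fresh and kept frozen until swift dehydration. That deserves a pilot when cell bodies suffice, but your selection rule requires dendrites.

Label around a tenth of the cells. Cut at 10–12 µm, air-dry five minutes, and use 75%, 95% and 100% ethanol (30 seconds each), then xylene (one minute). Pool 100–300 somata per mouse, lysing batches within the hour. Expect about 2–3 pg of RNA per soma, so use low-input amplification.

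Verify identity with cell-type markers, and compare normalized Ct values with the mouse as your replicate. Give both groups the same construct, since this anchor is a working pump and might influence expression.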